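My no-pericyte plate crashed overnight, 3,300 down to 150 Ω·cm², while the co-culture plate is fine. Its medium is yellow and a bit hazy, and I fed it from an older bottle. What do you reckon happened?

That's almost certainly bacterial contamination from the older bottle. Spent medium can turn yellow but stays clear, and missing pericytes wouldn't explain the haze.

1. Check at 400x for rods or cocci, or buds if it's yeast.
2. Bleach and discard the plate, since antibiotics won't give you a trustworthy barrier.
3. Incubate a few millilitres from that bottle at 37 °C for 48 hours beside fresh medium, and bin the rest. Clouding confirms the source. If it stays clear, suspect the electrodes or handling.
4. Clean the hood and incubator, and give the electrode tips ten minutes in 70% ethanol and a sterile rinse.

Feed the co-culture from a fresh bottle and watch it for three days, especially if you measured it after the bad plate, because electrodes carry infection across.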